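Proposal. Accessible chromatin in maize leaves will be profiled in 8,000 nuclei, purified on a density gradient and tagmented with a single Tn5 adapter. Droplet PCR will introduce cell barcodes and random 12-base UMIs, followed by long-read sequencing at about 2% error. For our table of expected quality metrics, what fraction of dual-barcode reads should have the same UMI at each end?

Review. The natural entry is 4^(−12), effectively zero, but that presumes two separate labelling events on a molecule whose ends are able to find each other. Complementary ends can form a brief hairpin, in which the existing label probably serves as the template for a second.

In your library the adapter and its complement provide those ends, so a UMI delivered once can be read twice. An expectation of zero would be far too low, and could lead you to fail a successful run.

Please enter "a majority, to be measured". About 80% is a reasonable guide, although it rests on mammalian cells and one platform. The behaviour should extend to maize because it follows from adapter design, while the proportion may vary with primers, fragment length and cycling.

Define a match with tolerance for errors, too. Only about 62% of true copies will agree perfectly at your accuracy, so a real 80% would look like 50%. Reverse-complement one tag, and select an edit-distance threshold that admits few pairs when UMIs are shuffled within each nucleus. State that matched reads will be retained as normal products alongside the rest, and that their two tag copies will be used for mutual error correction.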